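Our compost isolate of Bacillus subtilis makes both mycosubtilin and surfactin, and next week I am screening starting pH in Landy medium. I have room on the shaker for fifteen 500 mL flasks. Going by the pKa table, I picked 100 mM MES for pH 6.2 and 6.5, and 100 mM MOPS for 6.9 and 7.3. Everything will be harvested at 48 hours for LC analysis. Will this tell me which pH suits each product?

Replace the MES, and use 100 mM MOPS alone at all four values. MES can cut mycosubtilin roughly sixfold and also depress surfactin, making low pH look falsely bad. Somewhat more drift is worth accepting. Evidence across strains is thin, so compare both buffers at pH 6.5 before ever adopting MES.

Leave your three spare flasks unbuffered. Follow pH, biomass and both products every 12 hours to at least 72 hours, continuing while titers rise. Surfactin can surge late while mycosubtilin falls, so choose a pH and harvest time for each.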